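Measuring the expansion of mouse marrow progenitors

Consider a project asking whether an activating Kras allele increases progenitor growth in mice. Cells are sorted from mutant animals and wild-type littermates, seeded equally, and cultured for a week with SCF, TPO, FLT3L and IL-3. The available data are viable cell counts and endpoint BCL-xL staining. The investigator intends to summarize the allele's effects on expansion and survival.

One cocktail cannot settle this question. Human iPSC-derived KRAS(G13C) progenitors can outgrow wild type in SCF plus FLT3L but trail it when IL-3 is supplied. Findings differ among laboratories and may not transfer to mice, so test the direction directly.

Run SCF plus FLT3L with and without IL-3 beside the complete mixture. Divide mutant by wild-type viable yield in each, and look for a ratio crossing one. Measure cycling with EdU and death with Annexin V/7-AAD, keeping dying cells. Abundant BCL-xL in survivors does not establish better population survival.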